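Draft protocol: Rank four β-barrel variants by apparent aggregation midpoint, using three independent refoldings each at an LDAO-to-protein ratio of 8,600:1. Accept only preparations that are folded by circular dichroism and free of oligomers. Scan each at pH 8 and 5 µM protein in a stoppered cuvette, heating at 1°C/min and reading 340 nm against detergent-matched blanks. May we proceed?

Comments: Misfolded starting material would spoil the ranking, but the acceptance checks deal with that. The recipe is also written as a ratio, and mixtures of equal ratio can behave differently when one is richer in everything. For a barrel in LDAO, the richer sample can aggregate later, apparently because the added detergent more than offsets the added protein.

Here, however, every sample contains 5 µM protein, which puts all of them at 43 mM LDAO, or about 1%. They share a heating rate too. These are the conditions under which variants can be compared directly, so proceed.

1. Prepare and scan the samples as drafted.
2. Fit a sigmoid to each trace, reporting no midpoint where there is no transition.
3. Rank the variants by mean apparent midpoint, giving the spread among refoldings.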